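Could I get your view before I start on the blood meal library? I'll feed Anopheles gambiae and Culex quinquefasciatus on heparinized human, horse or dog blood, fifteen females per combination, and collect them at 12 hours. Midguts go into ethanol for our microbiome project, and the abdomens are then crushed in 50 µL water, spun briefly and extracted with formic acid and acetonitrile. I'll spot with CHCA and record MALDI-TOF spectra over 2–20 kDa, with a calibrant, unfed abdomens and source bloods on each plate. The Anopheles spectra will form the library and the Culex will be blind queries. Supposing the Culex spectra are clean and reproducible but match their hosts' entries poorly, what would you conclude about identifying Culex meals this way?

The starting point is where the blood sits at 12 hours. A mosquito takes its meal into the midgut, where it remains as a bolus while being digested. Fingerprinting a crushed abdomen works because that abdomen contains the full midgut. In this plan the midgut goes into ethanol first, taking essentially the whole meal with it. What remains for extraction is cuticle, fat body, ovaries and other mosquito tissue, plus any blood spilled during dissection.

Could enough host protein remain? It would have to compete with abundant mosquito proteins and produce consistent host-specific peaks. Digested protein crosses the gut wall mainly as amino acids and small peptides, which will not preserve a haemoglobin fingerprint, while leakage from torn guts would be erratic. Clean, reproducible spectra are therefore no reassurance, because mosquito tissue alone gives them.

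A related concern is that mosquito proteins might make the same blood look different in the two species. In an intact, engorged abdomen at 12 hours, abundant host haemoglobin should dominate, making that a secondary effect. With the midgut removed, mosquito proteins become almost the entire signal. The library would describe Anopheles carcasses under three host labels, and Culex carcasses would match all three poorly.

The poor matches would thus say nothing about whether Culex meals can be identified against an Anopheles library. The likeliest explanation is that the meal was missing from both sets of samples. The planned controls should show this: fed spectra would group by mosquito species, resemble the unfed abdomens apart from feeding-induced changes, and lack the strong globin peaks near 15–16 kDa seen in the source bloods.

Before building the library, change the sampling to use intact engorged abdomens, with separate females for the microbiome work. Alternatively, homogenize each midgut in sterile water and split it between the projects before adding ethanol. Confirm that the Anopheles spectra separate by host, and then run the Culex queries.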